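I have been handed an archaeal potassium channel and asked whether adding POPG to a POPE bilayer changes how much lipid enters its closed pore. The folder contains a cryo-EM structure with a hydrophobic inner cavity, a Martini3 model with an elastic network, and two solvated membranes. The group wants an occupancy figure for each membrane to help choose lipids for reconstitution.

Before counting lipids, I need to know what they will be competing with. A hydrophobic cavity may narrow and empty at atomistic resolution, yet stay full of water in Martini3, possibly because the network prevents rearrangement. That water can suppress lipid entry and support a composition difference that disappears on drying.

So my two systems become four, with each membrane wet and dry. For the dry pair, I will delete cavity water and repel only water beads with V = ½k(R − r)² inside radius R, where r is distance from the cavity centre. I will tune R and k until just the cavity stays empty. All four get backbone restraints of about 1 kJ/mol/nm², since the sphere cannot follow the protein.

After tens of microseconds per condition across independent builds, I will count water, headgroups, tails and distinct lipids, then report the POPG effect separately for each hydration state. This approach rests on one other channel, so I should check my own against atomistic runs, allowing about four waters or heavy atoms per bead.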